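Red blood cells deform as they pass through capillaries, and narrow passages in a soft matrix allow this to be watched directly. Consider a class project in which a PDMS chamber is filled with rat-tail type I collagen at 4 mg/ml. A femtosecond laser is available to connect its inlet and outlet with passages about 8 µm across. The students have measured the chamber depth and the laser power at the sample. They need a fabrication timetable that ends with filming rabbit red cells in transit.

Most people would gel the collagen and write the passages in a single practical session. Yet a gel that looks solid may be unready. Each passage is opened by a cavitation bubble, and in fresh collagen the walls close in as the bubble shrinks. Because this can take two hours, students may leave believing they have succeeded.

Spread the work over two days. On the first, treat the glass and PDMS with aminosilane, then glutaraldehyde, and cast and set the collagen. **Store it hydrated for about 24 hours before writing.**

On the second, vary power or scan speed in a spare gel of equal age until cavitation gives the desired bore at the working depth. Write the passages and allow the gas to dissipate. Verify their size by confocal reflectance and their continuity with 0.5 µm fluorescent beads, then introduce the red cells.

This interval is a working rule based on limited evidence, and its mechanism is unsettled. For another collagen preparation, repeat one pattern across several gel ages and adopt the youngest that dependably remains open to beads.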